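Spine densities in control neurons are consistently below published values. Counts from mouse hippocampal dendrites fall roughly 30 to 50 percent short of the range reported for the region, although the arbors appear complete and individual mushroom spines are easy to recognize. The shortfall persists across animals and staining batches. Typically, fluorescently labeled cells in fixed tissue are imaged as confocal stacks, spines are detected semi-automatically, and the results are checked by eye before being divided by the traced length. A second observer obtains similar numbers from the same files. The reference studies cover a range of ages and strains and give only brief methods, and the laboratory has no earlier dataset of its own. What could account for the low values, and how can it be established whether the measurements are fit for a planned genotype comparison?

The likeliest cause is missed thin spines. Obvious mushroom spines and agreement between observers do not exclude this, because both people see the same images.

- Test detection by reimaging a few shallow segments at NA 1.4, with 60 to 70 nm pixels, 0.15 to 0.2 µm steps and deconvolution. Count old and new stacks manually. Gains in the old stacks implicate software thresholds, while further gains implicate imaging.
- If counts barely change, check comparability. Age, branch type and method matter, and electron microscopy gives substantially higher densities.

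A consistent undercount is acceptable, but a genotype that shrinks spines could mimic spine loss. Compare routine and best-quality counts, blinded, in about three mice per genotype. Proceed if the recovered fractions are similar, and otherwise use the better imaging throughout.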